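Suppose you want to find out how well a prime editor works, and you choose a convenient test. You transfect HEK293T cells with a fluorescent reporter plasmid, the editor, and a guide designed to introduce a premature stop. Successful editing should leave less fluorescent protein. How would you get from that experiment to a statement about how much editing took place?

Most of you would compare with a non-targeting guide and call the drop editing. But take away the reverse transcriptase, aim the remaining nickase at the reporter, and you still get modestly less protein than with the non-targeted editor. The mRNA stays similar, so RT-qPCR won't warn you.

Draw a two-by-two grid. The rows are editor and nickase. The columns are targeting and non-targeting pegRNA, in one GFP-free backbone. Keep DNA amounts equal and harvest at 48 hours.

Now read the nickase row. Less protein with the targeting guide means targeting background. An equal fall in both, relative to the non-targeted editor, means the plasmid swap did it. No fall means no detectable background.

Then sequence the amplicon to more than 50,000 reads. Divide reads carrying the intended edit without indels by all mapped reads. Protein loss can exceed that fraction, possibly through the background, and possibly because sequencing also counts plasmids that were never expressed or edited.

Report the read fraction as your efficiency, and call the other measurement protein reduction.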